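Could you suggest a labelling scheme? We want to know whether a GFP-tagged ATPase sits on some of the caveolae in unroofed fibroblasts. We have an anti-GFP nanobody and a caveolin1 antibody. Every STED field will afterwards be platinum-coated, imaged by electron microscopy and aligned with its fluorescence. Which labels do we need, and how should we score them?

Placing a protein by overlap can fail when something unseen lies alongside the target and lends it signal. Cell fractionators meet this when undetected vesicles make their cargo seem free in the cytosol. With STED alone, the unseen object is a clathrin coat, whose proteins can overlap a fifth of caveolae despite randomization and membrane controls, so clathrin normally needs its own colour.

Your replicas already reveal that neighbour. Clathrin's polygonal lattice is plainly different from a caveolar coat, and correlation with electron microscopy is how ambiguous cases are settled anyway.

Use your two labels, with Atto647N on the nanobody and Alexa594 for caveolin1, depleting both at 775 nm. Go through the caveolae individually on the aligned images, and record which structure the ATPase signal follows. You need no third stain.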